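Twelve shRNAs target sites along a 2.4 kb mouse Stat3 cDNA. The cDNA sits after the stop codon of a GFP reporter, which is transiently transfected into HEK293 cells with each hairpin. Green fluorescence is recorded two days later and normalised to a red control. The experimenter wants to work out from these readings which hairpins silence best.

Split the cDNA into separate reporters of about 400–650 bp, and test each hairpin against its own fragment and that fragment's controls.

This follows from the readout. Hairpins cut RNA, but the cytometer measures protein. A cut far downstream leaves GFP's coding region intact and may let translation continue, while long inserts may also fold differently. Neither mechanism is proven, but remaining fluorescence can reflect length and position as well as potency. Sharing one reporter does not equalise position, so distant sites tend to look weaker. Short fragments bring every site close.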